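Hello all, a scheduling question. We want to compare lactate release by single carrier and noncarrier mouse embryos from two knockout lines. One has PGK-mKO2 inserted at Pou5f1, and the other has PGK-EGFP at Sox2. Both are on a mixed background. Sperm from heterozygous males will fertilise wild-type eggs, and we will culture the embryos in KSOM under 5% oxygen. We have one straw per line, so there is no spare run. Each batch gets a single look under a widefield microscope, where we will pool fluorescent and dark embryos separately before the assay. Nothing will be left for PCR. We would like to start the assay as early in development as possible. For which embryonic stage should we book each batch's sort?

Your eggs are wild type, so they bring no fluorescent protein, and sperm bring essentially none. All the signal must be made from the paternal allele after the main genome activation at the two-cell stage. Protein then has to accumulate and mature. Sorting too soon puts carriers in the dark pool, and you cannot discover that afterwards.

It is tempting to give both lines one date because both use PGK. But the insertion site does more than disrupt a gene. It also places a small promoter among that gene's enhancers and chromatin, which can influence when it fires. Embryonic Pou5f1 transcription is rising by the eight-cell stage, throughout the embryo. Embryonic Sox2 becomes strong later, in the inner cells of the morula and then the inner cell mass. Early Sox2 message is largely maternal and tells us little about a paternal allele. I would therefore expect the Sox2 reporter to become reliably visible later, although that is an inference.

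Consider the culture next. Both fluorophores need oxygen to mature, but 5% should be ample, and lower oxygen is unlikely to suppress a glycolytic promoter. The slower maturation of mKO2 costs hours, which argues against booking right at eight cells. KSOM supports development on mixed backgrounds, and one working copy of either gene should let carriers keep pace. Medium and embryos both add some background, particularly in green, which further favours waiting for EGFP.

Different dates do not spoil the experiment, because each carrier is compared with noncarriers from its own batch. They only prevent a direct comparison of lactate release between lines.

Book the Pou5f1 batch at the compacted morula stage, about 72 to 78 hours after insemination, and the Sox2 batch at the expanded blastocyst stage, about 96 to 100 hours. I am moderately confident, and less sure that these are the earliest workable times than that they will work. As one precaution, confirm the stage under ordinary transmitted light before spending your single fluorescence look.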